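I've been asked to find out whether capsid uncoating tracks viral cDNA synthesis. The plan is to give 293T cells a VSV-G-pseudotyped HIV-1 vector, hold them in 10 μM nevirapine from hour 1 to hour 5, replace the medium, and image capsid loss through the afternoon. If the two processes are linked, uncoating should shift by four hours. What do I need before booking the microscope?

I need to know when synthesis really resumes. Nevirapine binds reversibly, yet after this pulse cDNA synthesis stays suppressed in fresh medium, for reasons nobody has pinned down. I could mistake a continuing block for uncoating that lags behind synthesis.

So I'll run late cDNA qPCR at 0, 2 and 4 hours after removal, comparing one medium change with several washes, alongside untreated and continuously treated wells. Washing may not help. I'll use whichever removal gives a prompt rise, and if neither does, I'll try a shorter pulse and recheck before imaging.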